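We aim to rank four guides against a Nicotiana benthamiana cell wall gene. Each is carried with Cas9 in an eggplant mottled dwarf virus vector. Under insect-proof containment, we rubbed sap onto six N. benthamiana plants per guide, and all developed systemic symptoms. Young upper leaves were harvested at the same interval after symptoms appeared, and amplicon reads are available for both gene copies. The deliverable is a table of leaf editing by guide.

We will analyze the directly inoculated plants as they stand. Delivery needs more thought when the host resists mechanical inoculation, as tobacco does. In that case, tobacco is best used as the rootstock beneath a healed, inoculated N. benthamiana scion. Here, rubbing infected every plant systemically, so a graft would add work without removing any barrier.

For each plant and gene copy, we will calculate editing frequency as indel reads divided by total reads, after quality filtering and using the same window around the expected cut site. We will flag samples with low read depth. The plant will be the unit of replication, since reads from one leaf are not independent biological observations.

The table will show individual values, means and confidence intervals for each guide and copy. We will favor guides that edit both copies well and describe small, uncertain differences as unresolved.

Leaf editing can overstate the yield of edited plants from tissue culture, but our endpoint is the leaf itself. We will therefore report the measured frequencies without any discount.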